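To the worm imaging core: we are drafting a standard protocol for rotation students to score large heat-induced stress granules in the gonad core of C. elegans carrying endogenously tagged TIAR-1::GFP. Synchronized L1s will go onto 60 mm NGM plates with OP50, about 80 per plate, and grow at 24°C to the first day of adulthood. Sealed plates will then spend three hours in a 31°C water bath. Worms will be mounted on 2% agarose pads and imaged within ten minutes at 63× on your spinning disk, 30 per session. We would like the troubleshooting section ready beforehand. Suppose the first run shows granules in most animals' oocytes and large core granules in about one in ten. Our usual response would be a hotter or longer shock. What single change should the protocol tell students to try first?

Granules in most animals' oocytes would tell you that the heat arrived, the tagged protein can condense and the optics can show it. Slow warming is a poor explanation, since a submerged plate should equilibrate in a small fraction of three hours. The core is harder to image, but large granules should be within reach at 63×. They could dissolve during mounting, though ten minutes leaves little time to lose them from nine animals in ten. Starvation is unlikely with 80 worms on a normal lawn, and it would tend to induce granules anyway.

That leaves a weak response in the core, which makes a harsher shock tempting. But the severity of a shock depends on what the animals are used to. Ordinary worm culture is at 20°C, from which 31°C is an eleven degree step. Yours get a seven degree step after developing near the top of their fertile range. Warm rearing can raise heat tolerance, so the risk is that the core stays below its threshold while the oocytes cross theirs.

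Is there a reason to keep 24°C? Germline reporters are often grown warm to limit transgene silencing, but an endogenous tag should not need that, so it mainly buys you speed. A hotter or longer shock might overcome acclimation, but it also risks gonad damage that new students would struggle to distinguish from the response they are scoring. Cooler rearing costs less than an extra day.

I am moderately confident that acclimation would be the cause, and more confident that it is the right thing to test first. Have the protocol say: "If oocyte granules are common but large core granules are rare, grow the synchronized L1s at 20°C and repeat the same three hours at 31°C. Select first-day adults by stage, since they will mature later."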